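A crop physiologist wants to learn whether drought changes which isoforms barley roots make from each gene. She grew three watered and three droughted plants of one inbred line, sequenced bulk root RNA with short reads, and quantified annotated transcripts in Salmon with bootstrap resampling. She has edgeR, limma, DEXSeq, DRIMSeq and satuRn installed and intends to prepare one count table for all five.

**Can one table serve all five packages?**

No. Reads that fit several isoforms add variance, which she can correct by importing with catchSalmon and calculating `catch$counts / catch$annotation$Overdispersion`. That table suits edgeR, limma and gene-level DEXSeq tests. However, satuRn needs raw estimated counts, because division pushes false discoveries up its ranking. DRIMSeq gives too many false discoveries with either table.

**Which test should lead with three plants per group?**

She should choose diffSplice in edgeR 4.6 or later. It controls false discoveries and has far more power than satuRn, which finds little with even five replicates. She puts divided counts and gene identifiers in a DGEList, then runs filterByExpr, normLibSizes, glmQLFit, diffSplice on the drought coefficient, and topSplice.

**How can she tell whether this works in barley?**

The advice rests on mouse-based simulations, and findings elsewhere are mixed. She should plot the biological coefficient of variation against abundance before and after dividing. Ambiguous transcripts should rejoin the trend, and the prior degrees of freedom should rise.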